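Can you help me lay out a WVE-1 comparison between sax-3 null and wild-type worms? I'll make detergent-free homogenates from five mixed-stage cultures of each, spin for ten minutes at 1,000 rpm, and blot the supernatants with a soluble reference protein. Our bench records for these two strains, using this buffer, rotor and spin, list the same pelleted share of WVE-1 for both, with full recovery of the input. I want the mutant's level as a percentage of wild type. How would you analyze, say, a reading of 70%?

A hasty reading could dismiss that 70% as a centrifugation artifact and throw away a valid measurement. Such artifacts do arise when genotypes leave different shares of WVE-1 in the clearing pellet, as unc-40 nulls and wild type do. Your records, however, give equal shares for your two strains under the very conditions you will use.

With p as the pelleted share, the supernatant ratio equals the total ratio × (1 − p_mutant)/(1 − p_wild type). Equal shares cancel, even if they are sizable. Your supernatants therefore give the right ratio, and you can proceed with the ordinary analysis.

1. Grow and harvest the cultures in pairs, one of each genotype, under the same conditions.
2. Homogenize and spin them exactly as in your records. Keep to 1,000 rpm, since sax-3 nulls and wild type do pellet WVE-1 differently at high speed.
3. Collect the supernatants, measure their protein concentrations, and boil equal amounts in SDS sample buffer.
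4. Load each pair on the same gel, together with a dilution series of wild-type extract to show that both antibodies respond linearly.
5. Subtract local background from each band, and divide WVE-1 by the reference protein in that lane.
6. Divide the mutant value by its paired wild-type value. Treat the five culture pairs as your replicates, averaging any repeat lanes within a pair first.
7. Take the logarithms of the five ratios, calculate their mean and 95% confidence interval, and convert these back to percentages. Apply no correction for the pellet.

If the estimate is 70% and its interval lies below 100%, report that the sax-3 cultures contain about 30% less WVE-1 than wild type. If the interval includes 100%, give the estimate and interval and state that no clear difference was detected.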